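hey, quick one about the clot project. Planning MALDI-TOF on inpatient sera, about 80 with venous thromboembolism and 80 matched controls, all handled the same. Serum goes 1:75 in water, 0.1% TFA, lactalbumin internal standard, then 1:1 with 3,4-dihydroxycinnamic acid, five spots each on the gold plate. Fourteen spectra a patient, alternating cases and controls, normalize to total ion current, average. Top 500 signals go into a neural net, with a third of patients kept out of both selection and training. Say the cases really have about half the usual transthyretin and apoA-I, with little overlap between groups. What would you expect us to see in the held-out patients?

Let's start with what lands on the plate. We dilute 150-fold overall, so a microlitre holds roughly 4 pmol of albumin, 300 fmol of apoA-I and 120 fmol of transthyretin monomer. Halve those last two and we still have workable amounts for linear MALDI. Salt falls to about 1 mM, which the matrix tolerates.

Could albumin drown them out? It has roughly a 10- to 70-fold molar excess and will compete for charge. But our targets sit near 28 and 13.8 kDa, where detection is more efficient, and they resolve from its main ions near 66, 33 and 22 kDa. Suppression would have to flatten their response almost completely to hide a halving. More likely it compresses the difference a little, and lactalbumin, near 14.2 kDa, lets us watch for that.

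Then we have normalization, since losing signal shrinks the denominator. Even if these proteins supplied a fifth of the ion current, halving them would lower the total by only 10%, making our ratio 0.56 instead of 0.50. Averaging over five spots should bring crystal-to-crystal noise down to roughly 10–15%, well below that gap.

So we should see clearly lower transthyretin and apoA-I peaks in the held-out cases, and good separation from controls. With about 53 patients held out, I'd roughly expect 85–95% classified correctly, or a handful of errors. Both proteins also fall with inflammation and poor nutrition, so that would show discrimination from these controls without yet showing specificity for clots.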